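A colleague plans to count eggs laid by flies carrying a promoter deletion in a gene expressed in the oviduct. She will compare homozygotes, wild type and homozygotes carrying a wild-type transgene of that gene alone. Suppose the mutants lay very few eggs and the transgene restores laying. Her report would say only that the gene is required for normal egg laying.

The plan supports that statement. A promoter deletion spares the coding sequence, so it cannot simply be assumed to eliminate protein. That matters when a weak phenotype is offered as evidence for a redundant partner, and a blot and deficiency cross should then come first.

Her claim is only that the gene is needed. A strong defect rescued by that gene alone establishes this whether or not some protein survives. She should count eggs from age-matched females of all three genotypes and, given that outcome, report the requirement as planned.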